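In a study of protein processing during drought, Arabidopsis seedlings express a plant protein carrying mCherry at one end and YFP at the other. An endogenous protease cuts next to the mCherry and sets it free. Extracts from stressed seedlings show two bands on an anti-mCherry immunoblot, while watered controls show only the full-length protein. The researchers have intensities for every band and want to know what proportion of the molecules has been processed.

The customary calculation divides the product signal P by the sum of P and the uncleaved signal U. Its flaw is the assumption that both species yield equal signal per molecule. Free mCherry can be detected so poorly that the answer is fivefold too low or worse.

To see why, let a lane contain N molecules, of which a fraction f has been cut. Each species must transfer, stay on the membrane and bind antibody. Combine these efficiencies into a response a for the precursor and b for the product:

U = a(1 − f)N and P = bfN.

Both signals are proportional to loading however small b is, so a linear dilution series cannot validate the ratio.

Define k = b/a. Then P/U = kf/(1 − f), which rearranges to

f = P/(P + kU).

The customary formula is the special case k = 1. If k were 0.1, a half-processed sample would appear only 9% processed.

To find k, load equal amounts of fully cleaved and uncleaved reporter on the sample membrane. Their signals are bN and aN, so

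k = P(fully cleaved)/U(uncleaved).

Without a fully cleaved standard, compare the precursor with itself. For equal total reporter, a cancels:

f = 1 − U(stressed)/U(watered).

This is imprecise at low cleavage, and it also counts degradation or reduced expression.

The other fragment has its own response, so probe the same extracts with anti-GFP and calculate its fraction separately. A mismatch reveals bias, while a match is less persuasive if the fragments are similar in size. Then confirm without transfer, for example by FRET loss between uncleaved and fully cleaved controls, provided the fusion shows FRET.

The algebra follows from mass balance, but evidence for weak mCherry detection is narrow, and poor transfer is an unproven explanation. Determine k locally, and until then treat the raw ratio as a possibly large underestimate.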